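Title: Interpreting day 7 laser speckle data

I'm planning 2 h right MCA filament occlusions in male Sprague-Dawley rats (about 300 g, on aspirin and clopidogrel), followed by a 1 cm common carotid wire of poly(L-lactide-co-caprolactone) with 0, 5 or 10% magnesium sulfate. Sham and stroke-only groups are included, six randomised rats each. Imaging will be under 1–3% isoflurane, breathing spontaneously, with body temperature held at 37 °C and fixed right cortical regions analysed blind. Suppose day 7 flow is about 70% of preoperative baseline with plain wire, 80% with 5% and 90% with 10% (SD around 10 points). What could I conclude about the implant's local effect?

Laser speckle gives a relative index of surface cortical perfusion, so it responds to arterial CO2, blood pressure and isoflurane depth as well as to your treatment. In spontaneously breathing rats, these can readily move an individual reading by ten points or more.

To create your trend, though, they would have to differ systematically with magnesium loading. With randomised animals under the same anaesthetic protocol, variation between sessions mainly adds scatter, which is already in your SD. Could the magnesium itself shift pressure or breathing? Assuming a wire a few tenths of a millimetre thick, it weighs roughly 1 mg, so the 10% version holds about 1 μmol of magnesium. The rat has roughly 50 μmol in its extracellular fluid and eats far more daily. Release over days is much too small to have that systemic effect.

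You could therefore conclude that magnesium loading improves day 7 perfusion in the cortex downstream of the implant, relative to plain wire, with a graded trend. With six rats per group, the standard error of a difference is about 6 points. The 20-point gain at 10% has a 95% interval of roughly 7 to 33, while each 10-point step is too small to establish separately. Test the trend across the three wire groups, and use the stroke-only group to show the net benefit of implanting. Describe the finding as improved ipsilateral perfusion, which does not specify the mechanism.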